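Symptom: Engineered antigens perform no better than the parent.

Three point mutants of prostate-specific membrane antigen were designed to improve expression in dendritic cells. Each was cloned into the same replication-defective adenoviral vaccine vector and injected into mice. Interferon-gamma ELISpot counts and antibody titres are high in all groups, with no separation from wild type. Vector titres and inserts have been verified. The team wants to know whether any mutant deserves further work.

Most people first dilute the vector, then discard the mutants if the curves still overlap. That can lose a useful design. Dilution reduces how many cells are transduced, but each may still make enough antigen to hide a difference. This explanation is a hypothesis and the supporting evidence is narrow, so check your own antigen as follows.

1. Move wild type and all three mutants into a less potent format. Begin with 1.5 µg of mRNA in lipid nanoparticles, injected intramuscularly as prime and boost. If only antibodies matter, try 5 µg of protein in squalene emulsion.
2. Run wild type alone first. Adjust the dose until its response is above background and clearly under the adenoviral response.
3. Budget about ten mice per group, then refine with n ≈ 16(s/log10 F)². Here s is the standard deviation of log10 responses and F is the fold difference worth finding. With s = 0.3 and F = 2, you need about sixteen, and more to allow for three comparisons.
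4. Read responses against wild-type antigen. Express each mutant relative to wild type with a confidence interval, keeping the platforms separate.
5. Test every vector on monocyte-derived dendritic cells from each of about six human donors, since an expression benefit can be absent in mouse cells. Compare surface antigen and viability within donors at 48 hours. Add autologous T cell expansion if practical.
6. Retain mutants that win repeatedly in a sensitive test and do no worse in the intended vector. Verify their folding with conformation-specific antibodies. Discard a mutant once the sensitive tests also rule out a worthwhile gain.

A retained mutant still needs direct testing for tumour protection and for benefit in the final vector.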